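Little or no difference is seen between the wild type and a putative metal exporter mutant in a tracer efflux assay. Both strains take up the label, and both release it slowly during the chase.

Most likely the exporter is barely active under these conditions, since even the wild type releases label slowly. Many metal exporters are expressed only under metal excess, and a trace load stays tightly bound inside the cell. Pregrow both strains with a concentration of the metal that the mutant tolerates, then load with enough carrier to create an exportable pool, trying 1, 10 and 100 µM initially.

If that does not separate them, consider these causes in order:

- The cells may lack energy. Chase at growth temperature with aeration and a carbon source, using an ice-cold chase for comparison.
- Released label may be recaptured. Include a 100-fold or greater excess of unlabeled metal, if that is well below each strain's half-inhibitory concentration for growth (IC50), or dilute into medium containing an impermeant chelator.
- Much of the label may be on the surface. If a brief wash with 1 mM EDTA removes most counts, include it before the chase.
- Another exporter may compensate, or the substrate may be a different metal. Compare growth across several metals and test a double mutant.
- A chase near the IC50 may overload cells with limited export capacity, inhibiting them or diluting the internal tracer. Try about a tenth of the IC50, and measure total cellular metal before and after the chase.

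The quickest diagnostic is to chase induced and uninduced wild type, both warm and on ice, sampling from 30 seconds to 30 minutes. Once there is clear temperature-dependent release, compare the mutant and a complemented strain by fraction of label retained. If they still match, express the gene in a metal-sensitive host and test for rescue.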